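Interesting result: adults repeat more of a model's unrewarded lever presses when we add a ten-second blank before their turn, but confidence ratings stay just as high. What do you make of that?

My best guess is that people remember which levers were pressed better than they remember what each press produced. After ten seconds, an unrewarded lever still feels familiar, and that familiarity supports both the choice and the confidence.

The blank may also change what some people try to do. With the demonstration gone, a minority may reproduce the whole thing, failures included, even after passing comprehension checks. If they treat it as a recall test, they have good reason to feel confident. Averages make this look like forgetting, so count each person's exact copies, leaving out demonstrations where every press paid. See whether people who copy on at least half those trials are more common with the blank, and how much of the effect remains without them.

Another alternative is general forgetting, with more guesses landing on unrewarded levers. You can check that in your existing data by splitting choices into rewarded, unrewarded and undemonstrated levers, allowing for how many of each were available. Losing the link between action and outcome predicts errors concentrated on demonstrated levers, as does wholesale copying, whereas guessing should raise undemonstrated choices too. A further possibility is that they remember perfectly well but think the pause has reset the apparatus, making a failed lever worth another try.

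I'd be more cautious about the confidence result, because a flat mean could reflect a ceiling or people settling on a habitual rating. Compare confidence on correct and incorrect trials within each person at each delay. If that gap shrinks after the blank, you have better evidence that they don't notice their errors. If they use only the top of the scale, try a 0 to 100 rating or a small wager.

Next I'd mix delays of about 1, 5 and 10 seconds within participants, stating clearly that the payoffs stay fixed. On a quarter of trials, unpredictably replace the choice with questions about whether a lever was pressed and whether it paid out. Good memory for presses with poor memory for outcomes would support my first guess, while good memory for both would point to strategy. Ask afterwards what they were trying to do, since someone rehearsing the sequence may ignore the outcomes. Also include a ten-second wait with the outcomes left visible, which controls for waiting, though it could remove either forgetting or wholesale copying.

If the blank was added in a later batch of participants, replicate it with randomised delays before building on it, since the batches may differ in other ways.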